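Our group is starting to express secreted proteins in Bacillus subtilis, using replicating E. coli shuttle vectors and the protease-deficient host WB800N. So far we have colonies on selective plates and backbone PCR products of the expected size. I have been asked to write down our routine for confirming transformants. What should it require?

Require either a clean host, such as KO7, or direct evidence of free plasmid. WB800 and WB800N inherited an integrated pBR322-derived plasmid bearing bla, the ColE1 origin, some of tetA, and cat, which neo disrupts in WB800N. Untransformed cells thus pass backbone PCR, and recombination at that locus can produce resistant, plasmid-free colonies.

For WB800N, specify lysozyme treatment at 1 mg/mL for 30 minutes at 37 °C, followed by a miniprep. Run it cut and uncut alongside the original vector and a host-only preparation. Approve clones showing free plasmid and all predicted fragments, provided the host lacks both.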